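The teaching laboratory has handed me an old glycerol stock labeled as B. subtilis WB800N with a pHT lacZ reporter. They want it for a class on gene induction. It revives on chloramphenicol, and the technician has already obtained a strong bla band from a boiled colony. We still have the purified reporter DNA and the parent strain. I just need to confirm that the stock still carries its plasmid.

I would expect that band from the parent too. Both WB800 and WB800N contain a chromosomal pBR322 derivative with bla, the ColE1 origin, some of tetA, and cat, the last disrupted by neo in WB800N. The reporter could have recombined there, so this resistant stock may never have maintained free plasmid. I will lysozyme-treat and miniprep both stock and parent, then compare intact and digested samples with the purified reporter. Only the stock should show free plasmid and all the right fragments. Failing that, I will rebuild it in KO7, which lacks these leftovers.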